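Screens in cultured pigment cells are meant to find extracts that boost pigmentation. I read that they can miss those which amplify a hormone from neighbouring skin cells, because the culture lacks it. A hormone dose too small to act alone can reveal them.

What I take from this is that isolating something may remove the very input that its effect depends on.

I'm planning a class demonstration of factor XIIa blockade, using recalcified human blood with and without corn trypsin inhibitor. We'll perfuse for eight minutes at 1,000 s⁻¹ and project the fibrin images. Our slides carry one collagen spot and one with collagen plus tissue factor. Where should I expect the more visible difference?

The seemingly cleaner condition omits an input, and an effect shrinks when there is little response to modify. Collagen alone is my hormone-free culture. Both its images may be nearly dark, persuading students that factor XIIa does nothing.

I tentatively expect the bigger absolute drop on the tissue factor spot, where fibrin can remain partly dependent on factor XIIa. Polyphosphate from activated platelets might explain this, but that's unproven. Published experience is mixed, so I'll rehearse first.

Unlike the priming hormone, my trigger must give a clear response by itself. I'll start at 500 pM tissue factor, aim for untreated fibrin during minutes four to eight, and add inhibitor at collection to 40 µg/mL. If the images match, I'll adjust the coating. If they separate, that spot will be the main exhibit.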